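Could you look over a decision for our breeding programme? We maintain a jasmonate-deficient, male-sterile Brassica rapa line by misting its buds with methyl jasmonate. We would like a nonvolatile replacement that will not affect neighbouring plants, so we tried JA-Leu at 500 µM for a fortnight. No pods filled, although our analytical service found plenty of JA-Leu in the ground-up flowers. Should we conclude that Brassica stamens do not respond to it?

Add a group misted with 500 µM JA-Ile in exactly the same way before concluding that. In Arabidopsis, this genuine hormone hardly rescues as a spray, and free jasmonic acid does poorly, despite dependable rescue by methyl jasmonate. Your extracts may simply contain material from sepals and surfaces. I am extrapolating from sparse Arabidopsis evidence, and the added group checks whether it applies to your crop. If JA-Ile fills pods, JA-Leu is weaker or less well delivered. Otherwise, your spray is impractical but stamen responsiveness remains unknown, so try placing both compounds inside buds.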